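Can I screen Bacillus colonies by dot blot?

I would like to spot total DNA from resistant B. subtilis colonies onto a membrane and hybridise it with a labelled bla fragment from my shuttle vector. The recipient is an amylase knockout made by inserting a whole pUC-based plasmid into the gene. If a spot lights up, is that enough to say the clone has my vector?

Probing for the backbone is standard, but your recipient's integrated pUC DNA can light up too. Blot untransformed cells, and replace any probe that binds their DNA.

Even an insert probe cannot locate your gene. B. subtilis may recombine the vector into that shared DNA, giving resistance without free plasmid. Miniprep several candidates after lysozyme treatment, then compare uncut and digested samples with the original vector. Store only clones showing free plasmid and its whole digest pattern, or start again in a host without vector remnants.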